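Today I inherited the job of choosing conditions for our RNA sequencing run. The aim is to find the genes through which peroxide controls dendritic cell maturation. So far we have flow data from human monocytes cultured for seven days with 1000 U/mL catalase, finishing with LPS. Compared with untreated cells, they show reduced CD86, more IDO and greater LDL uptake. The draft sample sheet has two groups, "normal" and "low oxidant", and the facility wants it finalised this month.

I should measure oxidants on both sides of the membrane and attempt an antioxidant rescue before committing any libraries. Our "low oxidant" cells may really be the high ones. A week of catalase can remove around a third of the medium's peroxide yet leave the intracellular signal over half as high again, seemingly through increased production. With that label wrong, I would interpret every gene backwards.

My pilot needs untreated and catalase cultures, each split among vehicle, DPI to inhibit NADPH oxidase, and MitoQ to quench mitochondrial oxidants. I'll titrate around 10 µM and 20 nM respectively, accepting only doses that reduce the signal and keep cells healthy.

Supernatants go into Amplex UltraRed with peroxidase to verify the treatment. The matching cells get CellROX as a separate outcome. For every donor, I'll remove each arm's unstained background from its median and take treated over untreated. I want a 24-hour sample too, because LDL uptake may already differ.

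The rescue matters most. Should the compounds return CD86, IDO and LDL uptake towards baseline, increased intracellular oxidants are the likely driver. I would then sequence both arms with and without MitoQ and prioritise genes whose catalase response it reverses. Should they imitate or amplify catalase, oxidant loss remains the working explanation.

Two checks remain. Some genes could belong to a feedback loop, so I'll block LDL uptake and see whether oxidants drop. Anti-LRP1 and anti-LDL receptor need titrating in both arms, given that 10–15 µg/mL can reduce CD80/CD86 without catalase. Other genes could reflect the enzyme preparation, so I'll test for endotoxin and run inactivated catalase and glutathione peroxidase, a second scavenger likely to act more mildly.

The rise is not widely established, which is another reason for the pilot. I'll name groups by treatment alone. CellROX cannot single out H₂O₂, and DPI's action on mitochondrial flavoproteins prevents me from assigning a source.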